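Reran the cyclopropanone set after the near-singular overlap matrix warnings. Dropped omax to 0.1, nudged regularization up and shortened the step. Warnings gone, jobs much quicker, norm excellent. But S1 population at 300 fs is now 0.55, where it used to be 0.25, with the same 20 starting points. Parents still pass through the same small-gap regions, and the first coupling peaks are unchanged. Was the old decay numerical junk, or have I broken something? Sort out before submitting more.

You've most likely starved the basis, so don't trust 0.55. With omax at 0.1, a child is rejected if it overlaps even modestly with an existing function on the target state. Parents still reach the coupling regions but have fewer places to send population. That explains the speed and vanished warnings, and an inadequate basis conserves norm perfectly well. Go back to about 0.4 to 0.6. Higher isn't safer, because FMS90 also uses omax as the minimum overlap between parent and child, so values near 0.9 can block spawns too.

Stronger regularization is the second suspect, since it can discard directions that carry transfer, though a small nudge near the default should matter little. The shorter step should only help, unless it exposed poor integration in the old runs. The old 0.25 still needs checking.

1. Compare spawn counts and failed spawn logs, and find where each pair of population curves separates. An old spawn now rejected for overlap at that point would implicate omax. Identical spawns with less transfer point to regularization or the step.

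2. Take three or four starting points that changed most. Keep the short step and run them with the old omax and old regularization, then with the old omax and new regularization. If both recover the decay, omax was responsible. If only the first does, regularization is suppressing it. If neither does, suspect the old step and halve it again to check convergence.

3. Inspect the old runs around the warnings. Smooth transfer with steady norm, especially before any warning, is probably real. Population jumps coinciding with norm errors are suspect. Occasional near-singularity is normal in a Gaussian basis and is what regularization is for.

4. Try omax at 0.6, 0.5 and 0.4, with the smallest regularization that keeps propagation stable. If real instability returns, look for near-duplicate children from repeated spawning in one crossing, and raise the spawning threshold slightly if background coupling is triggering them.

Submit more once the test populations at 300 fs agree within a few hundredths across those omax values and a tenfold change in regularization. Rerun all 20 with those settings, and keep the omax 0.1 results out of the average and its error bar.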